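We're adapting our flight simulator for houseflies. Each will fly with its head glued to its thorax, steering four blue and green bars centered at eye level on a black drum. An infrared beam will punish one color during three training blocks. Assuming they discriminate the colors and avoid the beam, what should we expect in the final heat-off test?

You're predicting memory from perception at a single, imposed place in the visual field. The two needn't vary together across an eye, so success at one can't guarantee the other.

In Drosophila viewing colored bars on black, memory can be near zero at or below eye level and is strongest about 20° above it, although discrimination changes little and heat avoidance persists. The cause is unknown, so I can only suspect that houseflies behave likewise. If they do, your score will be low, and you'll underrate their ability to learn.

Start with centers 20° above the eye's equator, and measure and level each head. Then test separate groups from −20° to +30° in 10° steps, scoring (safe time − punished time)/total time with the heat off. If elevation matters, those scores should differ. Confirm the best position in fresh houseflies before adopting it.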